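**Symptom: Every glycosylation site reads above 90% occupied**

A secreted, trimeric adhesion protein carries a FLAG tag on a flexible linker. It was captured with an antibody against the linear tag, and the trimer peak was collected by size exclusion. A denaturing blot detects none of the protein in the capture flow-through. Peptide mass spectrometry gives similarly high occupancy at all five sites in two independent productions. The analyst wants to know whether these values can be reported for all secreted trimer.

**Likely cause:** The trimer is well glycosylated, and the values can be read as usual.

**Reasoning:** Antibody purification can exaggerate occupancy when binding depends on conformation or on a glycan. Such an antibody retains a subpopulation, which may differ even at sites far from its epitope. Here the antibody recognizes a linear tag and leaves no detectable protein behind. The preparation is already tag capture followed by size exclusion, so a second purification route is unnecessary.

**Action:** Complete the ordinary data checks, including confirming that the search allowed both occupied and unoccupied forms of each peptide. For each site, divide the glycosylated signal by the sum of the glycosylated and unglycosylated signals. Report the five sites individually as estimates for secreted trimer, showing both productions and naming the purification in the legend.

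Keep the claim to trimer that reached the medium, since protein degraded before secretion was never sampled. The size exclusion peak supports the oligomeric state, although it does not establish native folding.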